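Can a score rise when the process being scored has not changed? In yeast, DNA repair is measured as colonies from cut DNA divided by colonies from an intact circle. Certain circles fail in a helicase mutant, probably owing to their telomere repeats, and a shrinking divisor raises the score.

Viral entry screens have the same weakness. Entry through each envelope protein is often divided by entry through a standard one, VSV-G. Where cells resist VSV-G, probably at its own entry step, every other envelope looks better. In both assays, a change in the standard is reported as a change in the subject.

**Worked case**

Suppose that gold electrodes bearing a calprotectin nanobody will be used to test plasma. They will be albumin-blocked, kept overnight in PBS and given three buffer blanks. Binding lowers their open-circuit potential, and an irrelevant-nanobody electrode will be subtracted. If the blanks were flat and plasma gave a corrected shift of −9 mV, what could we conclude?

Again one number conceals two measurements, either of which could produce it. The irrelevant nanobody stands where the circle and VSV-G stood, and plasma is the condition in which it has never been checked. Such electrodes can rise after protein contact, despite blocking and rinsing, through an unknown mechanism. A sensor falling 3 mV beside a control rising 6 mV would give −9 mV, tripling the apparent response. The result alone would not even establish that calprotectin was present.

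Plot the electrodes separately, and repeat with both conditioned overnight at 4 °C in 10 nM lysozyme in 1× PBS, which suppresses the shift and preserves binding. Clinical samples can still occasionally move conditioned controls, so test calprotectin-free plasma as well. Call a sample positive only if it falls more than three standard deviations below the mean of protein-exposed controls.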